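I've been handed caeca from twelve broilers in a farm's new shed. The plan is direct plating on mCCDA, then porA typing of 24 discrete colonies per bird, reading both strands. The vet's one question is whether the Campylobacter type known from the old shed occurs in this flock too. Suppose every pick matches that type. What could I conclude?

A miscalled base could fake a match, but reading both strands covers that. What makes me pause is keeping a convenient fraction and binning the rest, since whatever differs in ease of recovery ends up misrepresented. Defatting a lipid extract with hexane does this, carrying off some ceramide while phospholipids stay. With Campylobacter, identical picks can all come from a minority type while an abundant one grows unpicked on the same plate.

That could well happen here, but it only misleads if I claim something about proportions or absence. The vet is asking about presence. However selectively a colony was picked, it came from that bird, and no overlooked type can undo the match.

I'll pick and type as planned, with no sweeps or deep sequencing. If the picks match, I'll report that the old shed's porA type is present in the new flock, without calling it dominant or the only one.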